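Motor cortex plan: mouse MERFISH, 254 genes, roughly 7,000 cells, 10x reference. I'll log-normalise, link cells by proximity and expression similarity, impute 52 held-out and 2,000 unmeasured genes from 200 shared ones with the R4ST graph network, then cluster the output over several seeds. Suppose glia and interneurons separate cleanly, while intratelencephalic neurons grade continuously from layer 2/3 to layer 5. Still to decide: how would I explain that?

I first wonder what each step does besides its job. Proximity links share information, but they also average neighbours, and because intratelencephalic (IT) neurons are arranged by depth, that could soften layer boundaries. The 10x reference adds its own dissociation and capture biases. To create the whole gradient, though, these would have to erase distinct identities despite 200 measured genes and the expression links. Intermingled glia and interneurons staying separate argues against such heavy blurring, although their differences are larger.

Sectioning and segmentation can also assign a neighbour's transcripts to a cell, and log-normalisation gives those low counts more weight. But that acts over roughly a cell diameter, whereas my gradient spans hundreds of micrometres.

I would therefore explain it as real biology. Glial classes and the main interneuron subclasses follow distinct developmental programmes, whereas IT neurons share a lineage and vary gradually with cortical depth, especially in motor cortex, which lacks a sharply defined layer 4. Clustering will cut that continuum at somewhat arbitrary places that may shift between seeds. I would report an IT expression axis against depth, showing overlapping measured markers such as Cux2, Rorb and Deptor where the panel includes them, and use the unimputed counts to describe its steepness.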